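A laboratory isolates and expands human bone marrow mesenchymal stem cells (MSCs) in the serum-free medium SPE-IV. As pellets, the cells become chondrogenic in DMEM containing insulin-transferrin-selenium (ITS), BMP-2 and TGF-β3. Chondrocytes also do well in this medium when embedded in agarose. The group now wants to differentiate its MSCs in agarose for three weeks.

**1. Do the existing cultures show that the medium is suitable?**

They do not. Marrow MSCs expanded without serum can die in agarose by day 10 in a medium that supports both their pellets and embedded chondrocytes. Neither control reveals the risk. Loss of cell contact and anchorage is a possible but unproven cause.

**2. What should the gels be fed?**

They should receive the complete chondrogenic medium with 5% SPE-IV, from embedding until day 21. This keeps the cells alive while allowing differentiation. Replace it daily for three days, then every two to four days. The protective ingredient is unknown, so albumin-containing ITS+ cannot be assumed to do the same job.

**3. How can the group confirm that this works?**

The evidence comes from one laboratory at one dose, so they should grow gels with and without SPE-IV and compare live/dead staining around day 10. The gels must be undigested, because release may itself kill cells. At day 21, procollagen IIB staining of released cells, with dead cells excluded, shows whether the survivors have differentiated.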